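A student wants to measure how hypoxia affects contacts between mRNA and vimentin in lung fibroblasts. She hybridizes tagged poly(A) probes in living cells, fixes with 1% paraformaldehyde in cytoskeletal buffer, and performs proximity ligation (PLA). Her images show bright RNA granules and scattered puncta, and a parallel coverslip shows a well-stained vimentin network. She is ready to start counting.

**1. What should she change first?**
She should try methanol for 10 minutes, then acetone for 2. Paraformaldehyde can undercount mRNA–vimentin contacts, even in cytoskeletal buffer.

**2. Won't that sacrifice her RNA signal?**
No detectable loss is expected. Her probes hybridized before fixation, so she can choose the fixative for the protein.

**3. How can she confirm the choice?**
Because the evidence is limited, she should compare both fixations by PLA puncta per probe volume, checking probe retention and negative controls. Immunofluorescence can look the same under both.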